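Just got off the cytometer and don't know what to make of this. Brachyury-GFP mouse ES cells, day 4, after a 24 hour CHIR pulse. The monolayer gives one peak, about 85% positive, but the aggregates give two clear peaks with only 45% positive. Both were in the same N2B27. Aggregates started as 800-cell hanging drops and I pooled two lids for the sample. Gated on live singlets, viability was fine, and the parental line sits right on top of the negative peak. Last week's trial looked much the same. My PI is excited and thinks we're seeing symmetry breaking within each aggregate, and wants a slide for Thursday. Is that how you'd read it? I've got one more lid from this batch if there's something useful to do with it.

Not yet. Pooled flow can't distinguish aggregates that are each half positive from a mixture of wholly positive and negative ones. N2B27 drops can form several differently sized aggregates, which may respond differently to CHIR.

Photograph the remaining drops today, before pooling, noting aggregate number and size. Then confocal about 30 intact aggregates with a nuclear stain, plus parental controls if available. A GFP pole in most supports symmetry breaking. Wholly bright or dark aggregates indicate variation between them, while a bright rim or scattered positives shows no axis. If GFP tracks size, repeat with 300 cells per low-attachment U-bottom well.

For Thursday, show the histograms, images and pattern counts as "Bimodal Brachyury expression in aggregates", and upgrade the claim if you see poles.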